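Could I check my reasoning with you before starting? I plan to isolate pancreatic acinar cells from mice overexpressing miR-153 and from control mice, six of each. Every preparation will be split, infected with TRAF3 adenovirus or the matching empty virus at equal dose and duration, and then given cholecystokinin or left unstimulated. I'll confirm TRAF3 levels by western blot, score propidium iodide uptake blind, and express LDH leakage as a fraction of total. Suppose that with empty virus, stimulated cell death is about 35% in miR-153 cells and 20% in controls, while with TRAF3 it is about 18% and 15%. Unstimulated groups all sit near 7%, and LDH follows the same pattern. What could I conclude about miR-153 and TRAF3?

Propidium iodide and LDH both report loss of membrane integrity, so isolation damage or adenoviral toxicity could give the same signal as cholecystokinin injury. However, your virus exposure is matched and every unstimulated group sits near 7%, which makes either an unlikely explanation for the pattern.

TRAF3 might also protect cells regardless of miR-153. Subtracting baseline, it lowers stimulated death from 13 to 8 points in controls. The same proportional protection would take miR-153 cells from 28 to about 17, or 24% total death, whereas you see 18%. General protection could thus contribute, but the rescue is preferential. Nor have you simply hit the floor, since both rescued groups remain well above 7%.

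You could conclude that miR-153 sensitises acinar cells to cholecystokinin-induced lytic death and that raising TRAF3 largely removes this excess, narrowing the gap from 15 points to 3. Provided the genotype-by-virus interaction holds across mice, and your blot shows lower TRAF3 in empty-virus miR-153 cells, this supports miR-153 acting substantially through reduced TRAF3. Direct targeting of the transcript is a separate claim, which would need a binding-site mutation experiment.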